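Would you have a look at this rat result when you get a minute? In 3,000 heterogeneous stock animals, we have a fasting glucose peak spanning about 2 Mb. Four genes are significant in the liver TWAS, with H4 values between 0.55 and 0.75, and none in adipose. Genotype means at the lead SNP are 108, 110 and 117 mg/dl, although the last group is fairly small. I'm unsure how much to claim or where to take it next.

You can claim a glucose locus with four liver candidates and suggestive colocalization. The genes may all tag one haplotype, and the adipose null could reflect weaker models.

1. Condition the peak on each gene's predicted expression and check their correlations. Highly correlated predictions won't be separable.
2. Fine-map with your own LD, run coloc.susie, and compare founder haplotype effects on glucose and expression.
3. Add a dominance term. The means hint at recessive action, but plot individual values first, since a few outliers or one family could explain the 117. If it holds, rescan with each allele coded as recessive. If the peak strengthens, pass each SNP's better result, signs aligned, to coloc.abf and S-PrediXcan, whose dosage weights can still tag the haplotype. Gene P values become approximate, so require H4 above 0.8.
4. Check the interval for coding variants and genes without models.

If one or two candidates stand out, test them by liver knockdown or overexpression.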